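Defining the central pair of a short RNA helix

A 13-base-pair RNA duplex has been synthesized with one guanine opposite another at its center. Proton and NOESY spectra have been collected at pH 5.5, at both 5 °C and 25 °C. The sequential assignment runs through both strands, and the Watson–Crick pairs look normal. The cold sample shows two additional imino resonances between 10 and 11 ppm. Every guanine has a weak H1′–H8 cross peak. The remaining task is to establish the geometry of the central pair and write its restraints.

Begin with a Hoogsteen pair exchanging between syn–anti and anti–syn. Because NOE intensity scales as r⁻⁶, a syn H1′–H8 contact (2.5 Å) should be about ten times stronger than an anti contact (3.7 Å). Slow to intermediate exchange can broaden away that advantage, so weak peaks do not justify anti restraints. The iminos are equally ambiguous: carbonyl-bonded iminos resonate upfield, as do exposed ones that survive in cold, acidic solution.

1. Draw bonds from the anti guanine's imino to the syn guanine's O6, and from its amino group to N7. Leave the syn imino exposed.
2. Look for broadened aromatic and NOESY peaks and extra neighboring iminos. Derive no distances from broadened peaks. With symmetric flanks, the two mismatch iminos represent the syn and anti states, each containing both residues. Asymmetric flanks may favor one orientation.
3. Perform the decisive experiment by replacing one mismatched guanine with N1-methylguanosine. It cannot donate an imino bond but fits the syn position, so it traps one orientation. An alternative is 8-bromoguanosine, which favors syn.
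4. Record an aromatic carbon–proton correlation spectrum. A syn C8 lies roughly 4 ppm downfield of helical anti values. Confirm it with an H1′–H8 NOE approaching the cytosine H5–H6 intensity. An unshifted C1′ does not exclude syn in RNA.
5. Compare the modified and original imino spectra. The syn imino should vanish while the others barely move. Widespread changes warn that the analogue may have imposed a different structure.
6. Calculate each orientation separately. Allow the syn residue trans α and γ torsions with a C3′-endo sugar, and do not impose the shortened C1′–C1′ distance of purine–pyrimidine Hoogsteen pairs.

Trapping evidence is limited to a few short duplexes near pH 5.4, so the model remains provisional until steps 4 and 5 support it. Do not assume it for loops or other mismatches.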